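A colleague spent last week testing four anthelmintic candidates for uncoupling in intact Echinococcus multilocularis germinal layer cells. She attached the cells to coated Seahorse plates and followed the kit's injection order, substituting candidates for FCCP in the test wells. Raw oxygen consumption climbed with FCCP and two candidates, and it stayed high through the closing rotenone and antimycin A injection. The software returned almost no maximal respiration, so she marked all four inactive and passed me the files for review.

The kit's analysis treats everything left after rotenone and antimycin A as non-mitochondrial, which is valid only if those inhibitors stop respiration. In these cells they can have no effect, even while FCCP stimulates and depolarizes the mitochondria. Her subtraction therefore erased the responses, including that of her positive control.

She should return to the raw oxygen consumption rates (OCR). For each well, she needs the last oligomycin reading and the reading just after the test injection, and should calculate **(OCR after − OCR before) / OCR before**. The denominator must sit well above cell-free background. Candidates should be compared with DMSO and FCCP on each plate across at least three independent experiments, with concentrations stated.

Since the insensitivity has been described by just one laboratory, she should also run the inhibitors against vehicle and verify her stocks on mammalian cells. If only the parasite cells fail to respond, she can omit that injection.

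The two stimulating candidates then need TMRE imaging. Lower fluorescence per aggregate area would indicate depolarization and support uncoupling.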